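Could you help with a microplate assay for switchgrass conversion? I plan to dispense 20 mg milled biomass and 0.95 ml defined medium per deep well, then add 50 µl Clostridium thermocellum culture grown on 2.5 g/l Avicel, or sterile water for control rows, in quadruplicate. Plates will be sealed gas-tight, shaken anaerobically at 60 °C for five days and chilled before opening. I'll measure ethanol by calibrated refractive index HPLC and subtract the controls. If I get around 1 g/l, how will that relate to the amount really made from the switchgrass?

Your subtraction removes anything that the switchgrass and medium contribute to the ethanol peak without inoculation. The water controls receive no starter culture, though, so ethanol arriving with the inoculum will be counted as product, and it is worth working out how much that could be.

Avicel at 2.5 g/l yields about 2.8 g/l glucose on hydrolysis, which could give at most about 1.4 g/l ethanol. Adding 50 µl to a final 1 ml dilutes that twentyfold, to 0.07 g/l. This ceiling also covers any leftover Avicel that is transferred and fermented in the wells. Ordinary C. thermocellum diverts much of its carbon to acetate, other products and cells, so a realistic contribution is roughly 0.02 to 0.04 g/l. Against 1 g/l, that is a few percent, probably similar to the scatter among your quadruplicates, and it doesn't call for a change of design.

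The result is also reasonable for the substrate supplied. You have 20 g/l biomass, containing roughly 7 g/l glucan, so partial conversion can account for 1 g/l ethanol. With the switchgrass as the medium's carbohydrate source, essentially all newly formed ethanol comes from it. The gas-tight seal retains ethanol during the five days at 60 °C, very little of it sits in such a small headspace, and chilling limits losses on opening. A concentration of 1 g/l is comfortably measurable by calibrated refractive index HPLC.

Your figure will therefore be a good measure of the ethanol really made from the switchgrass, high by only a few percent. A reading of 1 g/l means roughly 0.95 to 1 g/l of true production, or about 1 mg per well and 50 mg per gram of biomass.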